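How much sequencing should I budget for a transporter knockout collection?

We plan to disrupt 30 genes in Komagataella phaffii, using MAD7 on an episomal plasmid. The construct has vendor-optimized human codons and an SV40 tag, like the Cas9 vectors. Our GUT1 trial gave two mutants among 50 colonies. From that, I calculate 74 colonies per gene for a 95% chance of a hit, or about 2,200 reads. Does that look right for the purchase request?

The arithmetic holds, but rebuild before budgeting. MAD7 usually edits poorly with SV40 in this yeast. Replace that signal with the host's Set7 nuclear localization signal, paired with an exact coding sequence validated with it. Fresh human optimizations vary severalfold, so forbid reoptimization or compare several. Supporting evidence is narrow, so repeat your GUT1 trial. Then recalculate n = ln(0.05)/ln(1 − p), rounding up. An edited fraction of 0.6 would need only four colonies. Budget several guides per transporter and measure their rates, since many will underperform GUT1 or fail.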